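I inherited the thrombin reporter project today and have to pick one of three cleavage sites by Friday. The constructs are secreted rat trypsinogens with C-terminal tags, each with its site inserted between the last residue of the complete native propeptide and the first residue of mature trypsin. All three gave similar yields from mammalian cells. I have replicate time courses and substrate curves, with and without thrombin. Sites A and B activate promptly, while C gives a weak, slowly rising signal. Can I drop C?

The main job is to rank the sites directly from the matched time courses, and on those C comes last. Is there any reason to distrust that order?

I would hesitate if the new sites had replaced trypsinogen's acidic propeptide. Losing that segment can reduce both expression and the activity obtained per milligram, so a perfectly good site can look bad. In that case I would restore it and compare the two versions before discarding anything. But these sites were inserted after the complete propeptide, so every construct already has it. The similar yields give me no hint of a scaffold problem either. There is nothing to restore, and I can drop C without more cloning.

To choose between A and B, I'll take an incubation time from their plateaus, divide activated Vmax by untreated Vmax, and favor the larger window. For the winner, I'll confirm propeptide loss by immunoblot and the cut position by N-terminal sequencing. I'll also test other proteases our samples might contain, remembering that enterokinase should still switch it on.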